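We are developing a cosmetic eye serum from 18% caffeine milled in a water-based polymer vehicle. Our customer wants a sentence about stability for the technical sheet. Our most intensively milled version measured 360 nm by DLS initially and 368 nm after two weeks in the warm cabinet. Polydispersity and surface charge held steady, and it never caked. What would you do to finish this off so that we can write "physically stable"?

For now, write "Mean size changed little; crystal growth was not assessed." Caffeine dissolves readily enough for the smallest particles to nourish long needles, too few to shift your readings. Intensive milling and heat both encourage this.

Your next step is optical microscopy of newly made and cabinet-stored material, including coarser versions. Mix well, mount without dilution, prevent evaporation, and search a set number of fields at 200× and 500×. Finding needles above 2 µm overrules the DLS result. If there are none, confirm this in the finished serum and claim only the duration tested.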